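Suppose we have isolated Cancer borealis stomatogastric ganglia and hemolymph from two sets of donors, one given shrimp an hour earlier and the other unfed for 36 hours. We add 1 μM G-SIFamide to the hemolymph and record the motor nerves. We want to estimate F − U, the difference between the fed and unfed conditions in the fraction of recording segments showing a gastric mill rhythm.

Expose each ganglion once, to one randomly chosen mixture. To see why, let that exposure multiply later gastric mill responses by r, which is roughly a tenth and stays low for hours. Assuming equal suppression, a counterbalanced crossover yields (F + rF)/2 − (U + rU)/2 = (F − U)(1 + r)/2, losing nearly half the effect. Pyloric acceleration is spared and cannot reveal r. First exposures contain no r, so subtract their group means. Define rhythmic segments by repeated inferior cardiac bursts of one second or more, because lateral gastric/dorsal gastric alternation is inconsistent.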